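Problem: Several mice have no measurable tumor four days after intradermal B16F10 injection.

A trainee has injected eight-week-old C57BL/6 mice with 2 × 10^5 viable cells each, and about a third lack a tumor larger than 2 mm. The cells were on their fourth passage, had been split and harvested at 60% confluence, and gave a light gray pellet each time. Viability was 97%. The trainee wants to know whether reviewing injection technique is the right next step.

Yes, start with the injections. Poor take can originate in the incubator when B16F10 cultures reach 80% confluence or more, turn dendritic and pellet black. Such cells form tumors poorly even with excellent viability. This culture stayed at or below 60% and always pelleted gray, so that explanation does not fit, and there is no reason to replace it.

Work through the ordinary delivery checks:

1. Watch the trainee raise a bleb, then tug the skin. A bleb that does not move with the skin was placed too deep.
2. Look for fluid escaping from the site. Leave out mice whose shaved skin is gray or black, because active hair growth thickens the skin and encourages leaks.
3. Recheck the count and dilution, and mix the suspension before loading each syringe.
4. Confirm that the cells stayed on ice and were injected within an hour.

Correct any fault and measure the next cohort on day 4. More than 90% of the mice should then have a tumor exceeding 2 mm.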